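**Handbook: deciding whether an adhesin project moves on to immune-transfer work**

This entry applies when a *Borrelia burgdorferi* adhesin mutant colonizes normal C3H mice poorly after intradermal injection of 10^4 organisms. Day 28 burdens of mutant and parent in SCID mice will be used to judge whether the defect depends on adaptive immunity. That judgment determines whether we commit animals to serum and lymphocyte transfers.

1. Pilot both strains in small SCID groups at 10^4 and 10^3 organisms. The usual dose alone can mislead: the DbpA/DbpB mutant looks normal there at 10^4 yet deficient at 10^3, although this isn't firmly documented.
2. On day 28, look for reliable parent infection with clearly lower mutant burdens, because that reveals a defect without adaptive immunity.
3. Retain 10^4 if both doses show it, and use 10^3 if only that does.
4. If neither does, approach the parent's infectious threshold before committing to transfers, because a defect could still be hidden.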